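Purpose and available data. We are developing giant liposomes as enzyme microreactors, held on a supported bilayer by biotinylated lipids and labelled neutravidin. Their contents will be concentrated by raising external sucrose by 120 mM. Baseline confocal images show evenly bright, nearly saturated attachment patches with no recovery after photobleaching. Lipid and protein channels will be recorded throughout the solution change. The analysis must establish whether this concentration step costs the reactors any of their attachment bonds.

Use total linker intensity over the adhered area as the primary outcome, and do not score dark holes as broken bonds. The lack of bleaching recovery shows only that thermal motion is slow. A shock of this size should open water blisters, which stretch nearby bonds and force them toward closer membrane contact. Even a packed layer yields, so counting dark area as bond loss would overstate the damage.

We will outline the patch afresh in every frame, since it should expand by roughly the blister area. We will match holes to domes in the lipid channel, subtract background, sum the linker signal and correct for bleaching using unshocked reactors. A stable sum will support displacement, whereas a decline will suggest rupture. Conservation has limited experimental support, so it will be assessed for each reactor.

Detection will be tuned for small, closely spaced peripheral holes, because crowding restricts transport through the gap. Frames taken after the first few minutes will be analysed separately, as budding and real breakage may then occur.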